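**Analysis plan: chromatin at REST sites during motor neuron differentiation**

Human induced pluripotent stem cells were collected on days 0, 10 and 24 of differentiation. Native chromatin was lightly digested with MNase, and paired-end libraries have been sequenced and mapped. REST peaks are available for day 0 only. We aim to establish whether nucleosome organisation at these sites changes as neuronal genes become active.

**Size classes.** We will profile flanking nucleosomes with 162–188 bp fragments, which retain linker, and follow central 122–137 bp fragments separately. Bound REST sites can produce nearly nucleosomal lengths, so a 130–200 bp selection could make departing REST look like nucleosome eviction. We will sacrifice the 138–161 bp class, including canonical cores, because the central population may extend into it.

**Calibration.** These limits rest on narrow evidence, and other groups report mixed results. We will plot length against midpoint distance from the motif at day 0, place the nucleosome minimum above the central cluster, and fix the windows across comparably digested samples.

**Profiles.** Midpoints will be counted in 10 bp bins, smoothed over three bins and divided by the regional mean. Sites will be clustered by day 0 central signal, with both classes displayed for those clusters throughout.

**Interpretation.** Persistent arrays will not count as evidence of binding. Claims about particle identity or REST loss will await REST ChIP on all three days and H3 ChIP after light and heavier digestion. The latter tests for fragile nucleosomes, which may contribute to the similar signal at CTCF sites.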